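A biochemist would naturally assume that a fluorescent redox sensor keeps its calibration when an enzyme is attached. Yet attachment can shift the potential at which it is half oxidized, possibly by straining it. The free sensor's value then makes cells look too oxidizing. However precise, a calibration describes the material it was made on.

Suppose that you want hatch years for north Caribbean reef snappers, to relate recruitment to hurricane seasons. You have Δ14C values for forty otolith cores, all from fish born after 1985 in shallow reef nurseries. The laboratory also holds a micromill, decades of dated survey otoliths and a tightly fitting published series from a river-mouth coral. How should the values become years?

The handiest conversion was made on a different recorder, and any difference between recorders passes into every answer.

| Sensor work | Fish dating |
|---|---|
| Free sensor's calibration | Coral series |
| Enzyme-linked sensor | Local otoliths |
| Shifted potentials | Shifted hatch years |
| Titrating the actual construct | Measuring known-age otoliths |

Although freshwater can lower Δ14C, a coral near a river can read above local fish. With Δ14C falling 2.3‰ annually, a 5‰ excess makes fish about two years too young, pairing them with the wrong storms.

Measure the offset instead of guessing its sign from the site. Take 25 to 30 archived adult otoliths spanning several sites and three decades, and mill their edges about 0.2 mm deep. Regress Δ14C on each sample's midpoint of formation, compare slope and level with the coral, and read approximate hatch years from the otolith line. Each is good only to about three years either way, so linking fish to particular seasons also needs zone counts validated against that line.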